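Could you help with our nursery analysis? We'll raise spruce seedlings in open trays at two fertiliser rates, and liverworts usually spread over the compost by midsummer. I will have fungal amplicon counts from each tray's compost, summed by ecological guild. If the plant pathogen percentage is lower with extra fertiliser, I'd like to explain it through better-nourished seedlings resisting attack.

One fungus, possibly living on another plant, can drive that percentage. Single-taxon dominance is known from grass pots in one soil, so check whether it applies to your trays. Refit without the dominant responding taxon, report both effect sizes, and verify its identity and recorded hosts. Absence from unsown trays wouldn't prove that it lives on spruce.

If the effect persists among plausible spruce pathogens, test your resistance idea. If it fades, attribute it mostly to that taxon. Should its host be uncertain, inspect seedlings and liverworts separately for infection before claiming any benefit.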